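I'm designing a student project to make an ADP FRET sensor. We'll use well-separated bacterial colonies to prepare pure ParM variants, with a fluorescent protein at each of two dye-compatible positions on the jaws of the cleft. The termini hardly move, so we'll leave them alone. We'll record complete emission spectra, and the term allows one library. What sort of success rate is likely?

People often fear mistaking a brightness change for FRET, but complete spectra will let you inspect both peaks.

The harder issue is that your labels sit on the parts doing the work, where extra material can prevent normal contacts. In live RNA imaging, dye on the protein-binding end of a Cas13 guide can destroy labelling, probably by disturbing folding or recognition, while the other end accepts it. Your jaws are the sensitive end, and their passengers are far larger. Expect a low success rate, probably from impaired folding or closure, and students who wrongly decide that ParM is unsuitable.

A position that suits a dye may not suit a protein. The evidence is slim, but those quiet termini can deliver more working sensors, probably because binding tilts the fluorophores. Have the students flank intact ParM with five donors and five acceptors, covering native and circularly permuted forms in all 25 combinations. They should pursue clones in which ADP reproducibly raises one peak and lowers the other.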